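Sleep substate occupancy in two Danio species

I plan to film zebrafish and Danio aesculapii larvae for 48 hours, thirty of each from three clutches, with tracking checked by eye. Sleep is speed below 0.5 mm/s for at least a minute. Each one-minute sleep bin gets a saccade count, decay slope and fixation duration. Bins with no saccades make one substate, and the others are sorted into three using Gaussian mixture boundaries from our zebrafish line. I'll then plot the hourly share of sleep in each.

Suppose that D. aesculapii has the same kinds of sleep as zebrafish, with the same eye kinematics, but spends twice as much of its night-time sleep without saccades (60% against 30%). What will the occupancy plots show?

Let's follow a hundred night-time sleep bins from each species through the sorting. The first step asks only whether a bin contains a saccade. In zebrafish, 30 have none and 70 go on to the mixture boundaries. In D. aesculapii, 60 have none and 40 go on. The zebrafish model therefore has no say in the size of the saccade-free class.

We might worry about borrowing boundaries from one species for another. If D. aesculapii had different decay slopes or fixation durations, equivalent sleep could land in the wrong cluster. But we have supposed the same kinematics, so the clusters sit in the same places. If their relative abundances differed, some bins in the overlaps could be assigned a little too much like zebrafish, but that would only shuffle bins among the three saccadic substates.

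We should also ask whether missed saccades could inflate the saccade-free class, perhaps because pigmentation makes the eyes harder to track. To turn 30% into 60% that way, we would have to miss every saccade in 30 of the 70 bins that contain them, or about 43%. With equally large, equally fast eye movements and tracking checked by eye, a failure on that scale is implausible.

So the plots should show the difference faithfully. Across the night, the saccade-free substate will average about 60% of sleep in D. aesculapii and 30% in zebrafish, weighting hours by the sleep they contain. The other three will all still be present, together taking 40% against 70%. If their proportions relative to one another are unchanged, each will fall to four-sevenths of its zebrafish share. Because we are plotting shares, that fall need not mean fewer minutes in those substates, and the supposition leaves total sleep and the daytime pattern open.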